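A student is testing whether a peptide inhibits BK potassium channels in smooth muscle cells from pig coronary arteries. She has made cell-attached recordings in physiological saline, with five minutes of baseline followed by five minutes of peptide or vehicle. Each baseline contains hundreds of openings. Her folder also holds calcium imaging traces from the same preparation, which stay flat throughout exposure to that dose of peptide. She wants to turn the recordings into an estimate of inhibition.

**1. When can a simple before-and-after comparison miss BK inhibition?**

It can fail when the agonist raises cytosolic calcium, which activates BK channels and offsets the inhibition, especially if resting openings are too rare to show a fall. In that situation, you first hold calcium high with ionomycin in a calcium-containing bath and then add the agonist.

**2. Does this student need to do that?**

She does not. Her imaging shows that the peptide leaves calcium unchanged, so there is no rise to oppose an inhibitory effect. Her baselines also provide plenty of activity to inhibit. The recordings she already has suit her question.

**3. How should she analyze them?**

For each period, she calculates NPo = Σ(j × t_j)/T, where t_j is the time with j channels open and T is the total time. Fractional inhibition in each patch is 1 − NPo(peptide)/NPo(baseline). She compares these values with those from vehicle patches to account for rundown. She also checks that single-channel amplitude stays steady, because the cell's membrane potential is unclamped.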